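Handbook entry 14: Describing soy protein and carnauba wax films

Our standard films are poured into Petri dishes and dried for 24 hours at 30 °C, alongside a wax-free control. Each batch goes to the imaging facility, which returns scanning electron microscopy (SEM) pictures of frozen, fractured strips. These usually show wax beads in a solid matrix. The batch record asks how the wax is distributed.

These pictures come from a metal-coated break, and their contrast mostly reflects its shape. Wax that gathered at the faces during drying can merge visually with the protein beside it. Beads prove only that some wax stayed inside, so complete these steps before filling in the record. Steps 3 and 4 matter most.

1. Color the melted wax with Sudan III before emulsifying, then cast as usual. The dye marks the lipid, and unchanged conditions keep the batch representative.
2. Hold some spare emulsion at 30 °C for at least 24 hours. Colored cream warns of separation, although it cannot tell you which face will collect more wax.
3. View cross-sections at about 200× by differential interference contrast microscopy. Look for colored bands along both edges, because these reveal layers that fractures can hide. View the control too, since an edge can produce an optical fringe.
4. Mount one piece air side up and another dish side up for SEM at about 1000–2500×. Wax can accumulate underneath even when it rises in the tube. Search several fields for porous crusts or irregular coatings on protein particles, as coverage may be patchy.
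5. Measure water contact angle, gloss and water vapor permeability against the control. A higher angle, duller finish and lower permeability are only supporting evidence, because roughness and lipid chemistry also affect them.

Enter "partly stratified with some dispersed wax" when bands accompany beads. Enter "dispersed" when color is spread through the thickness and the surface checks agree. A missing wax carbonyl peak in a surface infrared spectrum does not exclude a layer. With fracture images alone, record that globules were seen, no layers were resolved and enrichment at either face remains possible. Make no claim about emulsion stability from them.

Evidence for hidden layers is limited and qualitative. Faster drying, finer droplets or emulsifiers may prevent layering, so check each recipe.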